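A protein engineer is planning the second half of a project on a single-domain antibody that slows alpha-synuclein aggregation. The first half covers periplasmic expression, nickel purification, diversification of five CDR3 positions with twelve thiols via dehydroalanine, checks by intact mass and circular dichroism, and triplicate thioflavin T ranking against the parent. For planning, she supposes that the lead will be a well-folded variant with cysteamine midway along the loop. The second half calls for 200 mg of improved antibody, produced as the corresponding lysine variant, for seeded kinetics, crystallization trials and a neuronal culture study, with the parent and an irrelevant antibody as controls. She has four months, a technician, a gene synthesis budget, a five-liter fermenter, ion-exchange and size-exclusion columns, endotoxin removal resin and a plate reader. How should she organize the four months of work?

The schedule depends on whether the lysine variant retains the improvement found in the chemical lead. Cysteamine addition to dehydroalanine gives a close lysine mimic, with sulfur replacing one methylene. The slightly altered geometry and lower amine pKa could matter, but both side chains should be mostly charged at neutral pH.

The larger risk comes from dehydroalanine itself. Besides providing an attachment point, it flattens the alpha carbon and erases its stereochemistry, so thiol addition generally yields a mixture of L and D residues. Midway along a flexible CDR3, a D residue could create a loop conformation responsible for the improved inhibition. Ribosomal production supplies only L-lysine. Intact mass cannot distinguish the epimers, circular dichroism mainly reports the framework, and triplicate assays simply retest the same mixture. The L form may well be active, but nothing in the first half establishes that, and comparison with the parent after scale-up would reveal a failure too late.

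Other concerns are less serious. Residual nickel or thiol could alter aggregation in the screen, but comparing size-exclusion-purified proteins would largely remove that ambiguity. Endotoxin could confound the neuronal study, and the resin already addresses it. Producing 200 mg may take several fermenter runs, which the schedule can accommodate.

She should spend the first three to four weeks making a few milligrams of the lysine variant and comparing it with the cysteamine lead and parent, identically purified, across a thioflavin T concentration series. Meanwhile, the technician can prepare alpha-synuclein and control antibodies. If the improvement carries over, month two goes to fermentation and purification, and the last two months to kinetics, crystallization and neurons in parallel. If only the chemical lead works, she should cancel the lysine scale-up and make modified protein at a smaller scale, giving kinetics and neurons priority.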